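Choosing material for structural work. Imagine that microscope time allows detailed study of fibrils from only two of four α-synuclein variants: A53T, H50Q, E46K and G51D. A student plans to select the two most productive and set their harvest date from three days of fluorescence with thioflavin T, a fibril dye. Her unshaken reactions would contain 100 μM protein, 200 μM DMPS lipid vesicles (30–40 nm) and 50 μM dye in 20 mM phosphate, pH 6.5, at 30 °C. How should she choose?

Both decisions depend on events after the third day. Under these conditions A53T levels off within a day, and H50Q reaches about 30 times the wild-type signal by 100 h. At that point E46K, which passes through false plateaus, and G51D, which is flat for about a week, are still below wild type. By 400 h they exceed it roughly fiftyfold or more. A three-day screen would reject them before their main rise.

First, set up all four variants and wild type in triplicate, with and without lipid, in a foil-sealed nonbinding plate with 0.01% sodium azide. E46K or G51D serves as the positive control for late aggregation. Add spare wells for sampling.

Second, leave room on the detector, since an off-scale trace looks finished. A sensible first setting places the wild-type plateau below 1% of full scale.

Third, read every 20 minutes for 400 h, and list the order at 40, 100, 200 and 400 h. This step matters most. Even a 200 h run misses about nine-tenths of the E46K and G51D signals. If no well rises late, the control has failed, and the assay must be repaired and repeated.

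Fourth, verify each late rise by checking well volume, protein integrity and the presence of fibrils. Correct any fault and rerun. Confirm sound results with an independent protein preparation.

Fifth, measure the protein remaining in solution. Some of the extra brightness could come from different dye binding, so estimate the converted fraction as 1 − (soluble concentration ÷ starting concentration).

Sixth, record circular dichroism at the start, and pair it with a brief electron microscopy survey at 200, 400 and 600 h. Fibrils can change beneath a steady dye signal, and reaching 400 h does not prove completion.

The student should choose the two fibril-forming variants with the greatest conversion and harvest each after its last observed transition.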